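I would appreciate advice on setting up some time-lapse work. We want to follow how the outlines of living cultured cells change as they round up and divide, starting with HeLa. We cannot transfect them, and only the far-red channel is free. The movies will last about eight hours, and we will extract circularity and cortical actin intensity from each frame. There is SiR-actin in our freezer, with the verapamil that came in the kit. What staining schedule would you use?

The customary recipe is low-dose SiR-actin plus verapamil, but it can change the shapes you intend to measure. SiR-actin binds tightly and stabilises filaments. In HeLa cells, even 100 nM for six hours can cause aggregates and blebs, and with verapamil blebbing can start within an hour. Dropping to 30 nM leaves the staining weak.

Order SiR-XActin, a different compound that binds about a hundred times more weakly and disturbs actin less.

1. Add it to the medium at 0.5–1 µM, starting at 1 µM for dividing HeLa cells.
2. Leave out verapamil.
3. Incubate for about two hours at 37°C.
4. Film without washing, and put probe in any replacement medium, because the label leaves quickly.

The evidence comes from the probe's developers and is largely qualitative, so first run a ten-hour pilot covering loading and filming. Compare blebbing and circularity with solvent-only cells in transmitted light, and inspect the fluorescence for aggregates. Use the lowest dose that outlines most cells. Do not rely on division timing, which can stay normal while shape is distorted.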